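Ten thousand pituitary cells from a mouse pup, seeded in gel and fed the rich adult medium, form about as many organoids as adult cells do. Give both a stripped-down medium and the pup's cells pull far ahead. A ranking belongs partly to the conditions, because different candidates peak under different ones.

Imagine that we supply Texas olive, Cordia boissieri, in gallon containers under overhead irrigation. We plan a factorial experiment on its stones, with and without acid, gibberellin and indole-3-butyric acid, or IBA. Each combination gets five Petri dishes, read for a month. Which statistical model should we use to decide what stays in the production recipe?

Before choosing, look at what the model will be fed. The recipes correspond to our two ages of cell, and every observation comes from one medium, the dish. No analysis can estimate how the order changes in a setting that you never sampled.

And for Texas olive it does change, although the evidence is narrow. Dishes make acid look pointless and IBA damaging. Yet in containers, expect roughly a tenth to emerge with gibberellin alone, and about half with all three. Irrigation may remove hormone that hasn't got through the stone. Simplify your model on dish data and you delete the recipe that works.

So add containers before deleting anything. Sow about 70 seeds each for no treatment, each agent alone, acid plus gibberellin, and the complete combination, using production soil and watering. Follow them for two months or longer. Then fit a binomial model with a treatment-by-setting interaction, inspect individual combinations as well as averages, and choose on live seedlings per seed sown in the containers.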